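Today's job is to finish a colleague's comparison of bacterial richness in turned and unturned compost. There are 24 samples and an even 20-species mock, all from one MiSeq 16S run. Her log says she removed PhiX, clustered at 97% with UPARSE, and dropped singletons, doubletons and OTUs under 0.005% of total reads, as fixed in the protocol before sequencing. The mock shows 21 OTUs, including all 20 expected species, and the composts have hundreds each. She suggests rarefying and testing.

A mock this close to its known richness makes me ask how it got there. I would worry if someone had started with a badly inflated count, as uclust often gives, and pushed the cutoff up until the number looked right. The mock's abundant members would survive that treatment while scarce compost organisms disappeared. In that case I'd return to a gentle filter, look for chimeras and contamination, and switch pipeline.

But her cutoff was the ordinary mild one, chosen before any data existed, and the mock reached 21 without any tuning. That is unsurprising for UPARSE. There is no several-fold excess to explain, and nothing was sacrificed to make the control look good. One extra OTU justifies neither reclustering nor a stricter threshold.

So I'll use her table as it stands. I'll rarefy the composts to equal depth, compare turned with unturned, and include the routine check at neighbouring cutoffs. The write-up will give the mock result and describe richness as relative among samples processed together.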